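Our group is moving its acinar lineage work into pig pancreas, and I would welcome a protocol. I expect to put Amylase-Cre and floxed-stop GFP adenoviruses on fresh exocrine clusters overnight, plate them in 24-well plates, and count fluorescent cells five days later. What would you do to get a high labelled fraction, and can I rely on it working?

I would try spending that night at 4°C, but no, you cannot rely on it yet. With fresh human exocrine clusters that are subsequently plated warm, cold overnight exposure to these viruses labels more cells than the usual 37°C, reaching a little under a third. Defaulting to the incubator may cost you cells too, but neither the gain nor that yield is established for pig.

Let one preparation decide. Put half at 4°C overnight and half at 37°C. Within each half, set up several wells with the pair, starting at a multiplicity of infection of 100 each, and several with just the reporter. Wash in the morning and seed immediately into your plates. Grow everything at 37°C, as the chilled cells need warmth to produce GFP, and count the percentage of green cells on day five.

The reporter-only wells must be dark, so fix any leak first. Then switch to cold if its advantage is larger than the well-to-well variation, and stay warm if it is not.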